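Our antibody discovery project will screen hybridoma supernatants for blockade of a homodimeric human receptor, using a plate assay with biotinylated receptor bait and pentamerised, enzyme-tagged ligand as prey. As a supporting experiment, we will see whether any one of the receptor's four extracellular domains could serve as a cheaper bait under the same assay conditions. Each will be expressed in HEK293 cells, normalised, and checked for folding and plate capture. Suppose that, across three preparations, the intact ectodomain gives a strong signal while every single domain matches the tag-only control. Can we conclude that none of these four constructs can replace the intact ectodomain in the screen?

A single domain works as bait when it carries enough of the binding site and presents it accessibly. With a homodimeric, four-domain receptor, we can readily imagine that failing. The ligand might contact adjacent domains, or bind across two subunits that an isolated domain cannot bring together. A small domain might also sit too close to the plate for the pentameric prey to reach it. We therefore could not use these negatives to say that a domain makes no contact with the ligand.

Our proposed conclusion is narrower, however. We are asking whether these four constructs work as bait under the screening conditions. A split site, lost dimerisation or poor accessibility would each explain why a construct fails, while leaving it just as unusable.

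Could the failure instead be an accident of preparation? We have normalised the proteins and checked folding and capture, and HEK293 cells provide mammalian glycosylation and disulphide formation. Agreement across three preparations makes a bad batch implausible. The strong signal from the intact ectodomain shows that the prey, enzyme and capture system all work, while the tag-only control defines the background.

We might still be missing very weak binding, although pentamerisation already gives it the benefit of avidity. But a blocking screen needs a signal for antibodies to reduce, and a bait that matches background offers none. Recovering binding with more prey, a longer linker or forced dimerisation would mean changing the conditions or the constructs, which lies outside our claim.

So yes, we can conclude that none of these four constructs can replace the intact ectodomain in this assay, with negligible risk of discarding a usable bait. We should run the screen with the intact ectodomain as planned.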